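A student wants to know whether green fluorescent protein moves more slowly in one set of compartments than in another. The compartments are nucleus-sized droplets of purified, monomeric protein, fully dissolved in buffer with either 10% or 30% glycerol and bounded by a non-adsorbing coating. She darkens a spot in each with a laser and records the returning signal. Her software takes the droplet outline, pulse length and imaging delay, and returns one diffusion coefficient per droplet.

A single coefficient, D, can mislead when a few percent of molecules move slowly, because they bleach deeply and lower the fitted value even when the rest move as before. Laboratories disagree on whether free fluorescent protein has such a pool in nuclei, so check nuclear fits for a reproducible mismatch before adding one.

These droplets, however, contain one dissolved species and nothing to hold it back. The software also accounts for the real bleach timing. Fit one component as usual, inspect the residuals, and compare D between glycerol concentrations across independent preparations.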